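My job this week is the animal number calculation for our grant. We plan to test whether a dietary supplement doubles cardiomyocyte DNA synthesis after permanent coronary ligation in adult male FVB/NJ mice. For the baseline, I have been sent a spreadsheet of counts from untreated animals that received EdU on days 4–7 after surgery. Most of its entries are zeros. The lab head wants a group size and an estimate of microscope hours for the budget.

Those injections ended on day 7, well before the cardiomyocyte peak around days 12–15. This baseline is probably at least tenfold too low, so it would inflate my budget for a mistimed experiment.

I will plan on 200 µg EdU intraperitoneally daily on days 12–15, with harvest on day 17, provisionally assuming 0.5% labeling in the border and 2% in the infarct. That timing is thinly supported, and the supplement could shift it. I will therefore pilot four-day windows across three weeks in both arms, then set group sizes from the variation between mice.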